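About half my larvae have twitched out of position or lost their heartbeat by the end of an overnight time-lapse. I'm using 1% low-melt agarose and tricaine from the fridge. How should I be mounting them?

Your 1% agarose is reasonable, so I would first replace the tricaine and check its pH and final concentration. Old stock can lose potency, unbuffered stock is acidic, and evaporation overnight can turn a safe dose into a lethal one.

1. Make 4 g/L tricaine, buffer it to pH 7 with Tris, and freeze single-use aliquots protected from light.
2. Anaesthetise in about 160 mg/L in E3 for five to ten minutes, until the touch response is gone.
3. Prepare 0.8 to 1% low-melt agarose in E3. Cool it to about 35 °C before adding tricaine to the same concentration, as hot agarose injures larvae.
4. Transfer each larva with minimal liquid into a small drop on a glass-bottomed dish. Orient it and allow ten minutes to set. Joining the drop to the dish's plastic rim helps stop it floating off.
5. Cover with 3 to 4 mL of E3 containing the same tricaine concentration. For young, growing animals, cut the agarose away from the tail.
6. Use a lid and a humidified chamber, and verify 28 °C in the dish itself. Check for brisk blood flow before starting.

On the next run, include mounted larvae that you don't image and unmounted siblings in the same tricaine. If only the imaged ones die, reduce laser power and image less often. If both mounted groups die, suspect agarose temperature, drying or poor oxygen supply, and use a thinner layer with fewer larvae per dish. If the unmounted ones die too, lower the dose, testing 100 to 140 mg/L.

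If no dose gives both stillness and a good heartbeat, combine lower tricaine with a little isoeugenol, titrated on spare larvae. Alternatively, injecting alpha-bungarotoxin mRNA at the one-cell stage immobilises embryos for the first few days while sparing the heart, though it is a paralytic rather than an anaesthetic and needs to be covered by your animal protocol.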